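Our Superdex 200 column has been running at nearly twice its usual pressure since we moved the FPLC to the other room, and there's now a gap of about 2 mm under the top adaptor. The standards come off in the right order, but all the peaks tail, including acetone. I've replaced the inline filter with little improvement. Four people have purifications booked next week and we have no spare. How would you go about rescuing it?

This is probably recoverable. The bed has most likely compressed, and the gap acts as a mixing chamber, which explains why even acetone tails. Find the source of the pressure before closing it.

- Run the system with a union replacing the column. If pressure stays high, look for tubing kinked in the move, overtightened fittings or a blocked restrictor.

- Check the room temperature. Water is nearly twice as viscous at 4 °C as at 25 °C, so halve the flow in a cold room.

- If the column itself is still resistant, wash it in reverse at a quarter of the normal flow, lowering the adaptor to the bed first. Use one column volume of 0.5 M NaOH between water washes, then buffer until the pH recovers. Replace the top filter if needed.

- Equilibrate forwards with two column volumes of degassed buffer at the room's temperature, then bring the adaptor down onto the bed without trapping air.

- Repeat the acetone test. Aim for asymmetry of about 0.8 to 1.5 and a plate count near its previous value.

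If it still tails, repack it if the format allows, or replace it. Ask about borrowing a column today, and set the pressure alarm before anyone runs. Anyone needing only buffer exchange can use a desalting column.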